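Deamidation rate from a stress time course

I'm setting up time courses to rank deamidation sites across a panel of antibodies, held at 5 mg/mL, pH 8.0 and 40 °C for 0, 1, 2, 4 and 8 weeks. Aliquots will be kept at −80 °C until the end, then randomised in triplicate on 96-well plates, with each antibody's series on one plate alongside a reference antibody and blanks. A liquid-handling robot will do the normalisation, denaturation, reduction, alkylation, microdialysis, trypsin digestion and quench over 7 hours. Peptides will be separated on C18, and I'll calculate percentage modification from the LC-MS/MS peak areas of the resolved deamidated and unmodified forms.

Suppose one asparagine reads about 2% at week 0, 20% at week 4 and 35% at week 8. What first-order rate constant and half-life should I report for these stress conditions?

Asparagine deamidates at pH 8 mainly through a cyclic succinimide, which hydrolyses to aspartate and isoaspartate. At fixed pH and temperature, the unmodified fraction decays approximately exponentially, so U(t) = U(0) × exp(−kt). Peptide mapping measures that fraction as the unmodified peak area divided by the summed areas of the unmodified and deamidated forms.

Because this is a ratio within one digest, it matters little whether the robot recovers more or less peptide than manual preparation would. To bias the rate, it would have to treat the two forms differently, and these are nearly identical peptides passing through the same well. Even a 10% recovery difference between them would shift k by only roughly 7%. Any deamidation introduced during the 7-hour preparation is shared by all time points on the plate and is absorbed into the week 0 baseline. The values can therefore be used as measured.

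The unmodified fractions are 0.98, 0.80 and 0.65 at weeks 0, 4 and 8. The week 4 point gives k = ln(0.98/0.80)/4 = 0.051 per week, and the week 8 point gives k = ln(0.98/0.65)/8 = 0.051 per week. Their agreement is what first-order kinetics predicts, and your week 1 and week 2 samples should read about 7% and 12%. For the final fit, regress ln(U) against time using all five time points with a free intercept, and take the confidence interval from that fit.

Report k ≈ 0.051 per week (0.0073 per day) and a half-life, ln(2)/k, of about 13.5 weeks, or roughly 95 days, at pH 8.0 and 40 °C. State that the half-life is calculated from the fit, since it falls beyond the eight weeks sampled.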